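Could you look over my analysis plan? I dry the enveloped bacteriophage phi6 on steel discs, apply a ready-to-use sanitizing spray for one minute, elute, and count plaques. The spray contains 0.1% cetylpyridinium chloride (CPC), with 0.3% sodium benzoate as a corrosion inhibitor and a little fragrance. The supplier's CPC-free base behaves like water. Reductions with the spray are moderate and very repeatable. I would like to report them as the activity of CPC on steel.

Add a set of discs treated with CPC alone before making that claim. Your blank shows that the base does not kill phage, but it cannot show whether the base holds CPC back. Benzoate can do that, so the spray may understate its active considerably, however repeatable the counts are.

First, get the complete composition and look for aromatic or hydrophobic anions, the leading suspects with a cationic surfactant. Convert with mM = 10,000 × percent (w/v) / molecular weight. At 144 g/mol, your sodium benzoate is about 21 mM, roughly seven times the 2.9 mM of CPC at 340 g/mol.

Next comes the comparison that matters most. On the same day, treat discs with plain 0.1% CPC, that solution plus 0.3% sodium benzoate, the spray and the base. Give any other suspect its own CPC mixture. Keep pH, soil, drying, applied volume and contact time alike.

At one minute, elute into a validated neutralizer. For every formulation, confirm that you can recover phage and that the neutralized eluate leaves the host lawn healthy. Those checks define how much reduction you can measure.

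Work out log10(control titer / treated titer) against water-treated discs that were dried and eluted identically. If adding benzoate lowers the reduction beyond disc-to-disc variation, it is antagonizing CPC. Should both sets yield no plaques, use briefer contact or dilute both before ruling that out.

Last, see whether your assembled mixture behaves like the spray. If it does not, investigate further interactions and the actual CPC content.

Benzoate probably acts by favoring micelles and reducing free surfactant, though that explanation is tentative. The effect itself rests on limited in vitro work with another virus, so your discs must supply its size. If you cannot run them, report the spray's performance, note that CPC alone is probably stronger, and recommend the direct comparison.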